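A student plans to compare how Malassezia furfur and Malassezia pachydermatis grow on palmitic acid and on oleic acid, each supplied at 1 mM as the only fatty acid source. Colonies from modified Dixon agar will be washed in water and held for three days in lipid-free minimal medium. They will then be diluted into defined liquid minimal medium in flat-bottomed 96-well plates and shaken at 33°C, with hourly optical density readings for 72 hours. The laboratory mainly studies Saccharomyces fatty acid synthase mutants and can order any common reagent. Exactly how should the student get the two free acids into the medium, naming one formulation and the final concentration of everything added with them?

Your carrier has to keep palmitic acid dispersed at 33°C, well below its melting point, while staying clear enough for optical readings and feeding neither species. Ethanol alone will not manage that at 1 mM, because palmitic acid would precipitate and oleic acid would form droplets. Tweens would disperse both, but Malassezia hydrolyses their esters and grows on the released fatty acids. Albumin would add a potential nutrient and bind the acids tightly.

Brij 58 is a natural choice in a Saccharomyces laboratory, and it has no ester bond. The assumption so far is that any detergent which disperses the acids without being eaten will do. Brij 58 meets that description, and chemical reasoning gives no hint that it is an exception. Yet starved M. furfur and M. pachydermatis generally fail to grow on palmitic or oleic acid supplied in it, which would make usable acids look unusable. That is something only an experiment could have revealed, and whether Brij inhibits the cells or fails to deliver the acid is unknown.

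The remedy is equally empirical. Tergitol NP-40 also lacks an ester and gives no growth alone, but both acids tend to support good growth in it. The evidence spans very few strains. Comparing Tergitol wells with and without acid on your first plate will show whether yours agree, and will expose any Dixon carry-over.

Use 1 mM free acid in 1% (w/v) Tergitol NP-40 (not Nonidet P-40), without solvent. Prepare each at 10 mM in warm 10% Tergitol, filter, and dilute tenfold while warm. Run inoculated detergent-only wells, and subtract matching cell-free blanks in case palmitic acid separates.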